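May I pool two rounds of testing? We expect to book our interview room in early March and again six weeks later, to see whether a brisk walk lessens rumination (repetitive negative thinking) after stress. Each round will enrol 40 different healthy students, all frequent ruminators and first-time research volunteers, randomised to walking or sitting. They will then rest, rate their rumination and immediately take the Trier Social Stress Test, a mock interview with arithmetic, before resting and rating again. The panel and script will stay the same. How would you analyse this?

A hasty analysis that discarded April as a repeat test would throw away half your sample for nothing. The trouble with repetition arises when the same people return. Healthy young high ruminators who retake the test after roughly six weeks go from about two in five showing a reliable rumination increase to almost none, judged from an early rest that precedes control tasks and brain stimulation.

Your April students are different people. Only the panel will have been through it before, so both rounds measure a first exposure. Your baseline also sits directly before the stressor.

Randomise within each round. Then regress post-stress rumination on walking versus sitting, with round included as an ordinary blocking factor, to estimate the walk's overall effect. Fit the same model to post-minus-pre scores to estimate its effect on the rise across the stressor. Name one of these as primary beforehand, and give confidence intervals for both. Pool all 80 students and analyse the experiment as the parallel-group design it is.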